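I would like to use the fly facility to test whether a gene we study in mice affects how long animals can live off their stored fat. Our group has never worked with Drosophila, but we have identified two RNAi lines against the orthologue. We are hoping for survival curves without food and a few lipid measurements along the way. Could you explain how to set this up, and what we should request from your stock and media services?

I would knock the gene down in the fat body, the fly's main fat store, and follow adult survival on agar, which provides water but no calories. Assuming yours are UAS-RNAi lines, you cross each to a GAL4 driver and test the offspring. Allow about two months once stocks clear quarantine.

Request the following:

- From stocks, order both RNAi lines, their matched background controls, and a fat body driver such as r4-GAL4 or Lpp-GAL4.
- From media, order standard food and about 100 vials of 1% agar per run. Agar in water or phosphate-buffered saline (PBS) works for comparing genotypes, but flies can die sooner than their reserves require, particularly on PBS. To estimate how long stores can last, ask for 2% agar with only the salts, trace metals and buffer of the holidic (chemically defined) diet, and pilot it beside the usual medium.
- Ask for training in sexing, collecting virgins and recognising balancers, plus incubator space at 25°C, about 60% humidity and 12 hours of light daily.

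For each run:

- Cross about ten virgin driver females to five males per vial. Include driver-only and RNAi-only controls by crossing each to the appropriate background. Transfer parents every two days, since larval crowding alters fat stores.
- Collect offspring from about day ten and age them on food for five to seven days. Sort the sexes at least two days before starvation so they recover from CO2.
- Starve five vials of 20 flies per genotype and sex. Count deaths at least every eight hours, replacing the agar every two days. On the usual media, most controls will die within two to four days, males first. Allow a week or more on the mineral medium.
- From separate vials, freeze five samples of five flies at 0, 12 and 24 hours, adding days three, five and seven if you use the mineral medium and survival allows. Measure triglyceride enzymatically, subtract free glycerol, and report it per fly and relative to protein. This separates starting fatter from spending more slowly.

Run three independent sets of crosses, confirm knockdown by qPCR, and compare survival with a Cox model that accounts for vial. A convincing result has both RNAi lines differing from their controls in the same direction.

If knockdown kills larvae or delays development, use a driver with tub-GAL80ts, rear at 18°C, and shift adults, including controls, to 29°C for a week before testing.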